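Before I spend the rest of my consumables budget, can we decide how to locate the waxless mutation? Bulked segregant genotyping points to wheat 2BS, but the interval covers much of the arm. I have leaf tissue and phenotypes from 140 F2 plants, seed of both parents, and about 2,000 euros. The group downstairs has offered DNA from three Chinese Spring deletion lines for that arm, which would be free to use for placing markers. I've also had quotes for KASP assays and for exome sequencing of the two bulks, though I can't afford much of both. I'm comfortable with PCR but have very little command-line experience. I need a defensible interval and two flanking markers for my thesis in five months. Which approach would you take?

I would spend the money on KASP mapping in your 140 F2 plants. Recombinants give you a defensible interval, probably a few centimorgans wide, without any command-line work.

1. Check the segregation ratio and dominance. Include markers near W1 and Iw1 on distal 2BS, since recessive waxlessness suggests loss of W1 and dominant waxlessness suggests Iw1.
2. Choose about 15 SNPs along the arm from your bulk data or CerealsDB, using PolyMarker's website for 2B-specific primers. Test them on both parents and a DNA mix that mimics a heterozygote.
3. Run the best six to eight on all plants and map them with the phenotype, allowing roughly 900 euros and two months for screening and mapping.
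4. Spend about 600 euros on further markers inside the interval, typing only recombinants, and reserve the rest for repeats.
5. Retype the closest recombinants, check F3 phenotypes if you have seed, and report both genetic distances and reference positions.

The deletion lines give at most four coarse bins and place only your markers, so treat them as an optional check. Exome sequencing becomes worthwhile if you cannot find polymorphisms and the quote includes analysis. If KASP assays fail, try SSR or CAPS markers on gels.

Sow the parents now so that control DNA and reference phenotypes are ready.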